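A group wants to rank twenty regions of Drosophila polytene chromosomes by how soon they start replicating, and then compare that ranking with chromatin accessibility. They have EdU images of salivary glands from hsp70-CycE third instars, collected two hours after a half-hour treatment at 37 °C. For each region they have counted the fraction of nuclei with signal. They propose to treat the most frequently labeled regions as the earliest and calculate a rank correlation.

The ranking depends on what those fractions measure. Let t be the time of labeling, counted from the end of heating, and let d be the delay before a given nucleus enters S phase. Its age within S phase is

a = t − d.

A region incorporates EdU if it is replicating at about that age. Frequent labeling therefore indicates an early start only when a is small in nearly all nuclei. Otherwise, a region can score highly just because it takes long to copy.

At fixed t, the spread in a equals the spread in d. Waiting cannot reduce it, so the induction must change. At 37 °C, delays are long and variable, probably through uneven recovery from blocked transcription. At 35 °C, d runs from roughly 70 to 90 minutes. Thus t = 70 catches the leaders, while t = 90 gives ages of about zero to 20 minutes. The argument also requires that nuclei were idle beforehand, which calls for glands whose endocycles have largely ended.

The procedure follows. Take larvae on the verge of pupation, give them **30 minutes at 35 °C**, and rest them at room temperature. Remove glands 70–90 minutes later, expose them to 4 µM EdU in PBS for 7–10 minutes, and fix directly.

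These delays are approximate, rest on qualitative observations, and describe SuUR mutants grown at 18 °C. Calibrate them at 60, 70, 80, 90 and 100 minutes against stage-matched untreated larvae. Seek the first time when almost all nuclei show either a few dozen bright sites in loose chromatin, with compact bands blank, or the paired stripes that follow. Exclude nuclei marked only at thick bands and the chromocenter, which probably started naturally.

Then recount the regions, verify their early labeling in natural S phases, and calculate the correlation. Rank late regions in untreated larvae, since induced replication becomes unreliable beyond about three hours.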